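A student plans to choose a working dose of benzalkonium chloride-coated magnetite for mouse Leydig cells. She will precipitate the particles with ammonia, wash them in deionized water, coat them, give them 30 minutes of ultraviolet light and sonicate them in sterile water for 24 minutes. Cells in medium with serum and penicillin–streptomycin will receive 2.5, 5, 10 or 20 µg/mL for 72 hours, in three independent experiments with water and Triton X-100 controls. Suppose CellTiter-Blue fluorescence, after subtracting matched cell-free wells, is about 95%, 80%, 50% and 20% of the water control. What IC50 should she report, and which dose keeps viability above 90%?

Ultraviolet sterilization works best on exposed surfaces and clear liquids, because it relies on light reaching every organism. Magnetite absorbs strongly and aggregates, so it could shelter bacteria. To distort this curve, however, those bacteria would have to survive precipitation in ammonia or enter afterwards, withstand a coating that is itself a disinfectant, and then grow in penicillin–streptomycin. That combination is unlikely. Substantial growth over 72 hours would also usually cloud or acidify the medium, and would reduce resazurin in the matched cell-free wells. I see no reason to attribute the dose response to contamination.

CellTiter-Blue likewise suits soluble, transparent test compounds, since it assumes that excitation and emission light pass freely through the well. Subtracting cell-free wells removes background from the particles but does not correct their absorption of the cells' signal. Still, 20 µg/mL over a depth of a few millimeters should give an absorbance of only a few hundredths at these wavelengths. I would roughly estimate a signal loss of 10% or so at the top dose and proportionately less below it. Correcting for that would move 20% to about 22% and 50% to about 53%, which barely shifts the midpoint and cannot explain the decline. At the lowest dose, it would only make viability slightly higher than measured. Killing by the benzalkonium coating is quite plausible at these concentrations, and is part of the toxicity of the preparation she wants to use.

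She should report a 72-hour IC50 of about 10 µg/mL for the coated particles, measured by resazurin reduction, with the final value and interval taken from her fitted curve. The working dose should be 2.5 µg/mL, which gives about 95% of control and is the only tested concentration that keeps viability above 90%.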